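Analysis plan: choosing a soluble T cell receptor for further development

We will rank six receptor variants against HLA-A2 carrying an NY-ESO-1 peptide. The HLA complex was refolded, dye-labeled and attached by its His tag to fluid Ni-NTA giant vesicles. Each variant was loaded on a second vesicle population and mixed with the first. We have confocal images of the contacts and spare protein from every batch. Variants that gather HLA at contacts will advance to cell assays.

Ranking will wait until we have imaged HLA vesicles alone at the same loading. Such class I preparations can adhere and accumulate without any receptor, so even an inactive variant could pass. We will calculate R = I(contact) / [I(free A) + I(free B)] from background-subtracted means across three preparations. Simple overlap gives 1, but the HLA-only value sets our baseline. Only contacts between distinguishably labeled HLA and receptor vesicles will count toward ranking, with reimaging if needed. Evidence for self-binding comes from one laboratory, so we will measure it for each batch.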